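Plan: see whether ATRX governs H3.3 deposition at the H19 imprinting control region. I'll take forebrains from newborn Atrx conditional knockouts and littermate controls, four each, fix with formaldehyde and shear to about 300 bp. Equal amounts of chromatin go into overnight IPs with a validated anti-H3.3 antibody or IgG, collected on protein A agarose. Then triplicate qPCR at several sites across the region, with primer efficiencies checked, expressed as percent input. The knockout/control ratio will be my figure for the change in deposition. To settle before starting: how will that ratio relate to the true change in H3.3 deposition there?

ChIP measures how much H3.3 is present at fixation, whereas deposition is a rate. The amount present reflects delivery, removal and the number of nucleosome positions available. The knockout/control ratio equals the deposition ratio only if H3.3 is retained equally long in both genotypes and its level remains proportional to supply.

The timescales make that doubtful. Histones at regulatory sites can exchange over roughly hours, while many newborn forebrain neurons have been postmitotic for several days to a week. Without replication to bring in H3.1 and H3.2, replacement is mostly with H3.3, so the signal can approach a ceiling. As a rough illustration, a site exchanging with a half-time of 12 hours is over 99% H3.3 after five days. Halving the rate still gives about 97%, so a twofold defect reads as almost no change. Slowly exchanging sites would report it better, but the local rate is unknown. HIRA could also fill gaps left by ATRX-DAXX.

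The number of nucleosomes may change too. ATRX is a remodeller, and this region spans only about a dozen nucleosomes, with each 300 bp fragment carrying one or two. Gaining or losing one could shift the local signal by tens of percent to twofold, as much as the effect sought. Percent input corrects for DNA amount, and IgG reports background, but neither corrects for histone occupancy.

Finally, the signal pools two differently packaged alleles. If they contribute equally and only one depends on ATRX, complete loss on that allele gives a ratio of only 0.5.

The ratio will therefore measure relative H3.3 occupancy, with no fixed relation to deposition. It will most likely understate a defect, and could even exceed 1 if nucleosome density or retention rises. Adding a total H3 IP from the same chromatin gives H3.3 per nucleosome, and strain polymorphisms can separate the alleles. A claim about deposition itself needs a short pulse of newly made, tagged H3.3, for example in cultured forebrain neurons of both genotypes.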